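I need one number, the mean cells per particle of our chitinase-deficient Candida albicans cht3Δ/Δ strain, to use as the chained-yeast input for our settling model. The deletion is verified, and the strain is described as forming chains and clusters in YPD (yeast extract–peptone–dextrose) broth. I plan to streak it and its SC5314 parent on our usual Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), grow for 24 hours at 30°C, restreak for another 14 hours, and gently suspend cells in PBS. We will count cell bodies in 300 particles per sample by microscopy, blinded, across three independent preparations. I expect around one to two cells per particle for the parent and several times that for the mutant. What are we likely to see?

Your counting should be adequate, since blinding and 900 particles per strain across three preparations should resolve a severalfold difference. PBS could encourage loose clumping, but the parent will expose general stickiness, and gentle suspension is unlikely to break chitin bridges. Buds will put the parent somewhat above one cell per particle, as you expect.

The deletion removes the main enzyme that separates mother from daughter, but it leaves other chitinases and wall-degrading glucanases in place. Chain length therefore depends on how quickly new junctions form relative to how quickly old ones give way. In rich YPD broth, rapid budding can easily outrun that residual separation.

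That makes the Winge agar more than a way to obtain cells. It has a tenth of the glucose of standard YPD and no peptone, and a crowded streak can deplete its local supply. Budding should then slow while existing junctions have time to weaken, and carbon limitation also changes wall composition and remodelling. Restreaking renews growth, but on the same lean medium, so it does not recreate the conditions in which the chains were described. Neither verifying the deletion nor replicating the counts addresses this, and you could get a precise mean for a poorly chained population.

On Winge agar, then, I expect about one to two cells per particle for the parent, with a real risk that the mutant is much closer to that than you predict, perhaps mostly singles and pairs. I cannot give its mean from the genotype alone.

Since your model needs chained yeast, grow both strains in YPD broth at 30°C, harvest at a fixed density in exponential phase, and keep your suspension and counting procedure. Use that measured mutant mean as the input, specific to those growth conditions.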